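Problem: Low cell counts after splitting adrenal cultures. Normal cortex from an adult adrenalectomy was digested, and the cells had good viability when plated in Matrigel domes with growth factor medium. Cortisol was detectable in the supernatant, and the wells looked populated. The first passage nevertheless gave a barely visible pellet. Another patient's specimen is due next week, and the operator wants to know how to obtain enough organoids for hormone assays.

Seed the next specimen in matrix-free suspension on low-adhesion plates. Domes suit stem cells that can each found an organoid. Adult adrenocortical cells proliferate only modestly and rely on self-assembly, which gel probably impedes. Embedded cells tend to grow adherently, so a well can look healthy and still lose most of its contents at passaging.

1. Coat 24-well plates with 1.6% Pluronic F-127 in PBS for two hours at room temperature. Wash twice with PBS.
2. Mince the tissue and digest it in 1,000 U/mL collagenase I for 30 minutes at 37°C. Quench with 10% serum and filter through a 70 µm strainer.
3. Supplement advanced DMEM/F-12 with B27, GlutaMAX, HEPES, antimicrobials, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 500 nM A83-01 and 5 µM Y-27632. Add 200 ng/mL WNT3A, 500 ng/mL R-spondin1, 50 ng/mL EGF, 50 ng/mL FGF2, 25 ng/mL FGF7 and 100 ng/mL FGF10.
4. Take up the cells in this medium alone and dispense about 30,000 per well.
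5. Renew the medium every three days, sparing the aggregates. Floating organoids should appear within a week. If cells spread on the plastic, suspect the coating.
6. At each passage, calculate expansion as cells recovered divided by cells seeded, and set that donor's split ratio and timing accordingly.
7. Harvest by passage three. Organoids may look good for months, but expansion declines steeply, so meet larger needs by starting more wells.
8. Verify that ACTH increases cortisol and that lipid droplets are plentiful. Most cells should stain for NR5A1 and CYP11B1, few for SULT2A1 and almost none for CHGA.

Expect mainly fasciculata-like organoids without zonation or a medulla, whose value for aldosterone disorders is untested. This advice rests on limited experience from one laboratory, and other matrices might work. To check one, embed a spare aliquot and compare its recovery after passaging with that of floating cells.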